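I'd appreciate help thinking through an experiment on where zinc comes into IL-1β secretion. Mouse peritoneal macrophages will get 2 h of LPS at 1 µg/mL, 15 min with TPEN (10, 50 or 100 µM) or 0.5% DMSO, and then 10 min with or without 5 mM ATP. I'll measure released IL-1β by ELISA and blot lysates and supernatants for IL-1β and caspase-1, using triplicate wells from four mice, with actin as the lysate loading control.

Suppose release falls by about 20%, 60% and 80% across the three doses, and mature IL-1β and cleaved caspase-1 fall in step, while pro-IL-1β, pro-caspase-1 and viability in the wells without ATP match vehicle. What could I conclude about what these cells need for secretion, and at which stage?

Your ELISA responds to IL-1β in the medium, so a fall could reflect less precursor, less processing or less export. Unchanged pro-IL-1β, pro-caspase-1 and viability argue against lost priming or general toxicity. If only export were blocked, mature IL-1β and cleaved caspase-1 would accumulate in the lysates. Their loss across both fractions points to reduced processing, and the blots also make ELISA interference unlikely.

Could you see this pattern if zinc played no part? TPEN also binds copper and iron, so it is possible, but one of those would have to support most of the response and be removable within about 25 minutes. Copper is mostly tightly protein-bound, and haem and most iron-sulfur centres are not readily stripped. Labile iron is accessible, though the familiar consequences of its loss generally take hours. Rapidly exchangeable zinc is the likeliest target.

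You could conclude that ATP-triggered secretion needs a TPEN-sensitive metal, most probably zinc, after priming and at or before caspase-1 activation. This would not identify the protein involved or exclude an additional role in export. To name zinc firmly, compare cell-permeant iron- and copper-selective chelators. Zinc add-back alone is less decisive, because saturating TPEN also stops it from removing iron.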